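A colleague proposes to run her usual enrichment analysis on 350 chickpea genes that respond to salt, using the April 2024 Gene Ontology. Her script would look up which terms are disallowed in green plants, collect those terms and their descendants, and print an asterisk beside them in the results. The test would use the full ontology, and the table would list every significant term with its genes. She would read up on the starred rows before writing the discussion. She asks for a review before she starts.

The list of disallowed terms controls only an asterisk. Every term still enters the test, and every significant one reaches the table with its genes attached.

That list causes trouble when it is used to delete branches. In the April 2024 release, removing terms barred from green plants, together with their descendants, also removes some curated plant annotations. Arabidopsis root genes lose epidermal cell fate specification, for example, because it lies under the barred term epidermis development. Anyone planning such a deletion should first intersect the terms to be removed with curated plant annotations and review the matches.

Her script removes nothing, so it cannot cause that loss. Gene counts and p-values will be identical with or without the asterisks. If a sound plant function happens to be starred, it remains in view, and she already intends to read about it. Marking terms for review is a safe use of these restrictions.

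My review asks for no changes or additional checks. She should run the analysis as proposed.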